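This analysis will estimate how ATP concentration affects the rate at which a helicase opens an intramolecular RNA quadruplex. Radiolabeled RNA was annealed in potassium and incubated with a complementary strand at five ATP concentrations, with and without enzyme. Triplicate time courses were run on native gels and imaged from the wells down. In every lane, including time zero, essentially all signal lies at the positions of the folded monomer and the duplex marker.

Duplex formation overstates intramolecular unfolding when an intermolecular quadruplex is also present and feeds the same product. Here, monomer (M) and duplex (D) account for the whole lane throughout, so the monomer is the only source of product and the standard calculation is adequate. We will calculate D/(D + M) for each lane and fit each time course to a rising exponential. We will report apparent rates and their variation across replicates at each ATP concentration, alongside the matching enzyme-free controls.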